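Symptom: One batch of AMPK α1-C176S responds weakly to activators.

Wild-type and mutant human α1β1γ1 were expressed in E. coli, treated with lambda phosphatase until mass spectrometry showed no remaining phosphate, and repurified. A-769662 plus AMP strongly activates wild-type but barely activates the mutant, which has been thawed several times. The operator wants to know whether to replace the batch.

Excusing this response as normal for C176S would keep a suspect batch in use. The mutant can look misleadingly weak when untreated bacterial preparations are compared, because only wild-type autophosphorylates β1-Ser108, which stabilises the drug pocket. Here both proteins were fully dephosphorylated, so that difference is gone, and healthy C176S should respond to the combined activators.

Troubleshoot it as an ordinary loss of activity. Recheck the protein concentration, look for degradation on a gel and aggregation by gel filtration, and assay a fresh aliquot. Replace the batch if it remains weak.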